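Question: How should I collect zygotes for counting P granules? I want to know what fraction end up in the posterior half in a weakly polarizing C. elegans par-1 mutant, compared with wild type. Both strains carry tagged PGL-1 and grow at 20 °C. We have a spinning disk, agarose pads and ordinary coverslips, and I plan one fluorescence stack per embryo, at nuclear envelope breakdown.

Best answer: Most people would bring up light damage, but with a single stack the granules have already segregated before the laser comes on.

I'd think more about the fact that you could be handling a weakened system while it is still building the pattern you want to measure. A healthy system may absorb a small disturbance that an impaired one cannot, perhaps because the impaired one has no fallback. Giving both the same treatment then fails to give both the same error.

Your disturbance is the coverslip, which squeezes embryos even on a gentle mount. Wild type generally copes, but a weak par-1 mutant squeezed while establishing polarity can give variable results. You could end up blaming the allele for erratic granule segregation that arose on the slide. The evidence comes from one phosphorylation-site mutant, with no known size or direction, so for your granules this is only a suspicion.

Fortunately, it costs little to let the embryos polarize in the uterus. Have the microscope and a 2% pad ready, dissect in M9, mount immediately, and note when the coverslip lands. Stage at once in transmitted light. Keep a zygote only if its maternal pronucleus is already moving toward the paternal one, or if it is older but hasn't passed envelope breakdown. Merely seeing two pronuclei lets in embryos that are still polarizing. Apply the rule to both strains before you look at any granules, and reject doubtful cases. If everything on the pad is too young, dissect more worms instead of waiting.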